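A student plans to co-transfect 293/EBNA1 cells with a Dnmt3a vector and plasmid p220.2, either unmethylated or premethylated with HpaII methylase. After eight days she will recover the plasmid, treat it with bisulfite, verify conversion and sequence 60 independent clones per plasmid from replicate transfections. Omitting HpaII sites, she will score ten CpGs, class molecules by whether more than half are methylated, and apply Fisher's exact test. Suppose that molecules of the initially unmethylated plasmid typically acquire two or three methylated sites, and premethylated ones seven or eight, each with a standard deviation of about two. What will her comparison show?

The cutoff requires at least six methylated sites out of ten. Using a rough normal approximation with the boundary at 5.5, a mean of 2.5 lies 1.5 standard deviations below it, so about 7% of initially unmethylated molecules qualify. A mean of 7.5 lies one standard deviation above it, so about 84% of premethylated molecules qualify. The cutoff falls usefully between the populations, and neither class is saturated by the enzyme.

One possible concern is that eight days of replication could erase the starting difference. However, this episome replicates about once per cell cycle, giving roughly six to eight rounds, and maintenance methylation copies CpG marks at each. The stated distributions already describe the net result of gain and loss. Omitting HpaII sites also prevents the input marks from being counted as new methylation.

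Another is that bisulfite destroys much of the template, so a few surviving molecules could be sampled repeatedly. That would matter if only a handful remained, but a multicopy episome recovered from a dish should supply millions, leaving thousands even after 99.9% loss. Verified conversion likewise leaves errors far smaller than the five-site gap.

Her comparison should show a clear excess of heavily methylated molecules in the premethylated plasmid, roughly 50 of 60 against 4 of 60, give or take a few clones. Fisher's exact test will give a p value far below 0.001, correctly indicating that prior methylation promotes further methylation at the other CpGs in these cells.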